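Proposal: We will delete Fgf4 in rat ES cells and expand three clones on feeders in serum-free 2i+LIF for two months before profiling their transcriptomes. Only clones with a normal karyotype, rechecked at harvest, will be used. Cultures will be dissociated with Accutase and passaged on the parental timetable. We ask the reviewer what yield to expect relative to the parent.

Review: Rat ES cells readily acquire chromosome abnormalities, but your karyotyping covers that concern.

I am less comfortable with borrowing a parent's timetable for a line missing one of its own growth factors. Blocking a pathway with a drug does not prove that its ligand has become useless, and even a modest loss of pace builds into a large shortfall over months. Your mutant yield could therefore be low, leaving too little material on the harvest date.

In mouse ES cells, Fgf4 loss can severely slow proliferation during prolonged serum-free 2i+LIF culture, with MEK already inhibited. The mechanism is unknown. Rat cells may differ, and feeders supply factors of their own, so I can offer only a suspicion.

Please chart cumulative doublings for the parent and each clone over the full two months, and bank early. The mouse remedy is maintenance in 2i+LIF plus 10% fetal bovine serum, withdrawn at least one day before experiments. Because serum can promote differentiation of rat ES cells, try it first in sister cultures, checking pluripotency markers as well as growth.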